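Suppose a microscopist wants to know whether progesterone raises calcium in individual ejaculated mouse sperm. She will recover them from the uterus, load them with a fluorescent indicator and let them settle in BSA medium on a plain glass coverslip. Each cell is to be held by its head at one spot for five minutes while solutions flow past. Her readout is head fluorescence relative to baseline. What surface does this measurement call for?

Start from how the signal arises. Each trace is F(t)/F₀, the background-corrected brightness of one head divided by its starting value, so that head must stay within its measuring region. Fresh ejaculated mouse sperm readily attach to glass by the head, even with BSA. When the quantity sought is displacement over time, attachment pulls the mean down and gives reason to try agarose-coated glass. Here displacement never enters the calculation, and attachment supplies the stillness she needs. She should keep the plain coverslip, rinse away loose cells and record from heads that remain in place.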